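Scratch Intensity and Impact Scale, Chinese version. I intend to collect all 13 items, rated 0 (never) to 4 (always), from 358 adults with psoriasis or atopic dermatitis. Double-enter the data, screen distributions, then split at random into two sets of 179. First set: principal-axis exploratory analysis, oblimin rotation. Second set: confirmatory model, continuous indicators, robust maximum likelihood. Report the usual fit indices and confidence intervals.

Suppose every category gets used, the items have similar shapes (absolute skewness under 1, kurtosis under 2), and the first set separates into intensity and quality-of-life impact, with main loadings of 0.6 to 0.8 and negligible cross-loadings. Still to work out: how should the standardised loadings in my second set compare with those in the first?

Principal-axis factoring and maximum likelihood confirmatory analysis both estimate loadings from the variance that items share. Oblimin lets the factors correlate, as the confirmatory model will. The main difference is that the confirmatory model fixes cross-loadings at zero, which changes little when they are already negligible. The robust correction adjusts standard errors and fit statistics without altering the loadings, and the random split means that both sets estimate the same population structure.

Could treating the 0 to 4 ratings as continuous distort the comparison? That becomes serious with very few categories, or with strongly and differently skewed items, which can cluster by distribution instead of content. Here all five categories are used and the shapes are similar and mild. Pearson correlations will be slightly lower than those between the underlying continuous responses, but that attenuation is fairly even and shared by both halves. It will not manufacture two factors, so robust maximum likelihood is reasonable.

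The standardised loadings in the second set should therefore be close to those in the first, at about 0.6 to 0.8, with the same items representing intensity and quality-of-life impact. With 179 people, each loading has a standard error of roughly 0.03 to 0.06. Differences of around 0.05 between halves will be ordinary, and a few may reach 0.10 to 0.15. The highest exploratory loadings will tend to fall a little and the lowest to rise, so their rank order need not repeat.

I will fit the two correlated factors as planned and report both sets of loadings side by side, along with the confirmatory confidence intervals, factor correlation and fit indices.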